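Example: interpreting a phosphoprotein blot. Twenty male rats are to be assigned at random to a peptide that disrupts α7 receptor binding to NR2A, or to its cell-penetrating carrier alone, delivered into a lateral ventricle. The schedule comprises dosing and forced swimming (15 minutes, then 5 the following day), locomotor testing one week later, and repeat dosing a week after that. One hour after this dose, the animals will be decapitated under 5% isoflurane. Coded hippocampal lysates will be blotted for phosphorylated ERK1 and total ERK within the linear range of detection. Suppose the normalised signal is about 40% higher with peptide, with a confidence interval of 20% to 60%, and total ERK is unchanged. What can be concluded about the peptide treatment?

The obvious reading is that the peptide increases ERK1 phosphorylation in the hippocampus. Total ERK is unchanged and detection is linear, so the stronger signal reflects a larger phosphorylated fraction of the protein.

What could undo this is the sensitivity of ERK phosphorylation to the procedure itself, since swim stress, handling and isoflurane can all shift it within minutes. To create a false difference, however, these would have to differ between groups. Here the rats are randomised and share the same swims, infusions, anaesthetic and tissue collection, and the lysates are coded. The swims also took place two weeks earlier, far longer than an acute phosphorylation response lasts. Variation in collection could add scatter, but that is already reflected in an interval lying well above zero.

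The obvious reading therefore holds. In rats on this dosing schedule, the peptide raises hippocampal ERK1 phosphorylation by about 40% relative to carrier, plausibly by 20% to 60%, one hour after the final dose.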